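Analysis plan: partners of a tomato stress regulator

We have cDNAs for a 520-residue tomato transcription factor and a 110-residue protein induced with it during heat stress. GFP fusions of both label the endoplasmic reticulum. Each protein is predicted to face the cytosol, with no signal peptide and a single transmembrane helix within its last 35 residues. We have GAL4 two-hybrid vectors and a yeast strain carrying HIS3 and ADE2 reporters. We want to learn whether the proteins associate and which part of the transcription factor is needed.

The primary test will use full-length proteins with their membrane anchors intact. Cloning only the soluble domains seems natural for nuclear reporters, but the anchor region may form the binding surface or position the partners, so deleting it can erase the signal. Anchored fusions can give selective signals, although how they reach the reporters is unknown.

1. We will confirm the topology predictions and amplify each gene through its native stop codon.
2. We will fuse the GAL4 domains to the N-termini, making each protein as bait and prey.
3. With one extra reverse primer per gene, we will make four matching constructs that stop just before the helix, and check expression by immunoblot.
4. In both orientations, we will test the intact pair, each single deletion and the double deletion. All eight combinations will be scored on histidine selection and the stricter adenine selection.
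5. Controls will include empty vectors, an unrelated tail-anchored ER protein and, if available, a close relative of the small protein. Soluble controls cannot expose nonspecific helix association.
6. We will map binding by trimming the factor from its N-terminus while retaining the anchor. Controls will be repeated because fragments can acquire new partners.

Growth confined to anchored pairs, with negative controls and expressed deletions, will mean that the signal requires the anchor region. It will not establish helix contact, since deletion also changes localization. Growth of the double deletion will mean that the cytosolic domains suffice. Growth with the unrelated protein will suggest stickiness, and a bait that grows with empty prey cannot be scored. If nothing grows, we will try split-ubiquitin.

Support for this design comes mainly from one transcription factor family and its partners. We will therefore confirm positives in plants by co-localization and reciprocal co-immunoprecipitation, comparing N-terminally tagged proteins with and without anchors.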